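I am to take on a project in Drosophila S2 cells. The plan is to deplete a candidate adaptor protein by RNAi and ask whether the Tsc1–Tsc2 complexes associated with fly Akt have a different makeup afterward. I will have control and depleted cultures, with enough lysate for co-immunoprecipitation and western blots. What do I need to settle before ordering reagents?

The bait matters most. In human Jurkat cells, CBAP knockout raises TSC1 in Akt pulldowns while subunit pulldowns show no change, so a Tsc2 pulldown could mislead me. That advantage is unproven in flies, but the kinase is the place to start. I'll precipitate with an antibody against total fly Akt, checking recovery against IgG, and blot for Akt, Tsc2 and Tsc1. If Tsc1/Tsc2 shifts while Tsc2/Akt holds, the recovered pool has changed composition. If both subunits drop together, binding has weakened. The total Akt antibody goes on order first.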